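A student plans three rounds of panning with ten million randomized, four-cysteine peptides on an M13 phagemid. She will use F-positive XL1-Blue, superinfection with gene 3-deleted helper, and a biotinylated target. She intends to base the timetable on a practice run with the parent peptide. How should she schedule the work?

Model answer: The timetable assumes that a pool of mutually infectable cells will behave like a single clone. Yet in a pool, deleterious genes may be passed around and impair otherwise productive cells.

Peptides that burden XL1-Blue could travel through its pili. A randomized protein scaffold can lose several logs of titer on superinfection, possibly for this reason. That is only grounds for suspicion with peptides, but she risks spending three rounds on an inadequate input.

She should first allow a few days to compare yields from parent, library and mixed cultures. If the library does well, the ordinary schedule stands. If it collapses, she needs time to prepare electrocompetent, F-negative DH5alpha carrying helper DNA, introduce the purified pool at 30 million transformants, and confirm the yield. XL1-Blue then serves for cloning, titering and recovery, and every round gains a plasmid preparation and an electroporation.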